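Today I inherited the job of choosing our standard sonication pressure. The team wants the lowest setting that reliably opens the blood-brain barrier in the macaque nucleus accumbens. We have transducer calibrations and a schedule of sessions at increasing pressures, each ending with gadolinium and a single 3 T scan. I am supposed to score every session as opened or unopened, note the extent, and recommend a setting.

I should use T1-SPACE (T1-weighted 3D variable-flip-angle turbo spin echo), with TR 700 ms and TE roughly 6.4 ms. Near threshold, leaks will be faint, and MPRAGE could hide them, pushing my recommendation too high. FLASH evens out the tissue, but a bright vessel could then count as success and push it too low. With SPACE dimming flowing blood, I can outline what remains, watching for slow veins and checking the opposite hemisphere. Reports from elsewhere are inconsistent, so I'll first pilot it alongside gradient echo, switching their order each session.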